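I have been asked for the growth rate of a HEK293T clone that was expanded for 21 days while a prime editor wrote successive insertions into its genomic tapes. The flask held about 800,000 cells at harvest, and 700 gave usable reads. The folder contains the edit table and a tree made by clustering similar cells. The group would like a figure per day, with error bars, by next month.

I could freeze that tree and re-date it with an editing model, but that can more than double the growth estimate, perhaps because misplaced cells push divisions early. I'll infer topology and times together in SciPhy, with the origin at 21 days. If computing runs short, I'll multiply the UPGMA branches by 21 over the root height and fit a birth-death-sampling model to those times. Either way I'll estimate the sampling fraction, since fixing it can bias growth. The evidence is thin, so I'll check my net rate r by comparing exp(21r) with 800,000.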